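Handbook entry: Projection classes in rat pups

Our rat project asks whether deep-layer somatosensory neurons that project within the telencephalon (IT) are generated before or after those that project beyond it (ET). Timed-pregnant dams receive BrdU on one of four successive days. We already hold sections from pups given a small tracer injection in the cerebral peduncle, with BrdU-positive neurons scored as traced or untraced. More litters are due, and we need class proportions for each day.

1. Leave the untraced cells unassigned. In mice, small peduncle injections mainly label neurons born on embryonic day 13.5 and miss a non-callosal cohort born a day earlier. Calling those cells IT can reverse the apparent birth order.
2. Saturate the corpus callosum of new pups with 0.5% fluorescent cholera toxin B. Immature IT neurons broadly send axons there, whereas traced ET neurons almost never do.
3. Inject before pruning, because many of these axons are temporary. The mouse starting point is postnatal day 5, with two sites of about 460 nl each, at no more than about 9 nl per second.
4. Pilot age, volume and coordinates, since this recipe is unvalidated in rats. Confirm confinement to the tract after two hours.
5. Examine the opposite hemisphere five days later. Require labeling in most upper-layer neurons, because poor filling inflates ET counts.
6. For each layer and day, divide traced BrdU-positive excitatory neurons by all BrdU-positive excitatory neurons. This gives the IT fraction.
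7. Add a second color subcortically in some pups to check that overlap is minimal. Report double-negative cells separately and stain for TLE4, since their identity remains open.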